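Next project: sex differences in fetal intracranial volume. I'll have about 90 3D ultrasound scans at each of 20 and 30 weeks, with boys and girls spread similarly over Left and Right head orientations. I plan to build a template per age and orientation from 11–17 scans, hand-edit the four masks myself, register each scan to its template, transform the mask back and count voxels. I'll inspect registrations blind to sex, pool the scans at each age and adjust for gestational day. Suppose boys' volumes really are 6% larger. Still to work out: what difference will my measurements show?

Your volume starts as the skull boundary in the scan, part of which is lost to acoustic shadowing. That loss depends mainly on orientation and age, so it should be similar for both sexes.

The boundary is then represented by your edited mask, and the Left and Right masks could plausibly differ by a few percent. Every scan inherits its mask's proportional error, but that only biases the sex comparison if the sexes use the masks unequally. Even a 5% mask discrepancy with a ten-point orientation imbalance would shift the result by only about 0.5 percentage points, and your groups are balanced.

Registration could leave some true size variation behind by pulling heads towards the template. However, 6% in volume is only about 2% in each dimension, which a transform that includes scaling should readily recover from the bright skull. Transforming the mask back and counting with native voxel dimensions preserves that difference, and edge rounding is negligible.

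You should measure boys as about 6% larger at both ages, with a larger absolute gap at 30 weeks. Assuming roughly 8% residual scatter and 45 scans per sex, the 95% interval would be about three percentage points either side. Adding orientation as a covariate may tighten it slightly.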